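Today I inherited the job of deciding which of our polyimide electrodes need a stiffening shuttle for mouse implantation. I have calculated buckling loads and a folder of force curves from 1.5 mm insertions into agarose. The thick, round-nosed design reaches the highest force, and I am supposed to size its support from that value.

Force in agarose depends heavily on how the gel splits. Thin points tend to slice straight at steady load, whereas blunt noses can form cones and pack gel ahead, steepening the curve by tens of times. Friction can multiply the load too. Before sizing anything, I will film dye-filled cracks and measure extraction force. Cones would argue for reshaping the nose, and strong extraction resistance for trying lubrication. Labs report differing behavior, and these modes are unconfirmed in living brain, so I must validate the support in tissue.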